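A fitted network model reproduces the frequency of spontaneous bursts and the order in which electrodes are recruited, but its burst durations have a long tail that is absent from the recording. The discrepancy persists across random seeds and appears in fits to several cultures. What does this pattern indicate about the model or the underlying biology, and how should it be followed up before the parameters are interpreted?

The model most likely captures how bursts start and spread but lacks what ends them. In cultures, synaptic depression and slow adaptation build up during a burst, whereas a model with short history filters can linger in a self-sustaining state. Recurrence across seeds and cultures suggests a systematic cause, but does not identify a biological mechanism.

1. Rule out burst merging first. Apply identical detection to both datasets and inspect the longest simulated events. If they are separate bursts joined by background spikes, vary the detection threshold and gap, and check firing between bursts.
2. Look for missing slow feedback. If simulated bursts plateau or reignite while recorded ones decay, refit with synaptic depression or a population activity term, trying time constants from 0.1 to 10 seconds.
3. Check for runaway excitation. If rates climb towards their ceiling, regularise the coupling more strongly or use a saturating nonlinearity. Good prediction of the next bin does not guarantee stable free simulation.
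4. Check the count noise if the model is a saturating GLM. Runs of empty bins seem to help end its bursts, so simulating a negative binomial fit with Poisson draws can prolong them. Confirm that the sampler matches the fit. If counts within bursts still vary less than recorded ones, test whether a more overdispersed fit shortens the tail.
5. Validate free simulations against held-out durations, intervals and recruitment order. If the tail persists, select models on these statistics as well as likelihood.

Until then, avoid interpreting coupling strengths or the balance of excitation and inhibition, because they may be compensating for the missing process. Trust the conclusions that survive refitting. Distinguishing depression from adaptation or inhibition will usually require a perturbation experiment.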